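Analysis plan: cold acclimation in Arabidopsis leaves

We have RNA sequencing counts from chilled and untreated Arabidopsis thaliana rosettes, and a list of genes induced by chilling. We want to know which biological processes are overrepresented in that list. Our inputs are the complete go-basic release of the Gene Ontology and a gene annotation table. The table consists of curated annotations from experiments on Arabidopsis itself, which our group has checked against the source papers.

Run a standard overrepresentation test with the annotation table as supplied, using as background the annotated genes that were expressed well enough to be tested for induction.

A plant-specific vocabulary becomes an issue when predictions bring in functions from distant organisms. Cutting out forbidden branches can then erase valid plant terms beneath them, so one builds an allowed set upward from plant experiments and maps stray predictions into it. Here, every annotation already rests on a checked Arabidopsis experiment. There are no predictions to remap and no branches to cut.

We will propagate annotations through "is a" and "part of" links. For each biological process term with 10 to 500 background genes, we will apply a one-sided Fisher's exact test comparing induced genes with the rest of the background. We will control the false discovery rate at 0.05 with the Benjamini-Hochberg procedure.

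The report will give gene counts, fold enrichment, adjusted P values and release dates. Terms driven by largely the same genes will be discussed together.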